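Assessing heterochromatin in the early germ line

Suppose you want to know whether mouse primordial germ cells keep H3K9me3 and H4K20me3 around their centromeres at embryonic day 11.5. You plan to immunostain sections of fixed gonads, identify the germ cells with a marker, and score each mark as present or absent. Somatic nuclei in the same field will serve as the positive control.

The control is a different cell type. At this stage, routine preparation leaves somatic staining normal while germ cells appear to lose both marks, which are actually reduced but present. Post-fix one section on the slide for 30 minutes at 37 °C, which preserves the signal, and its neighbour for 10 minutes at room temperature. Image them identically. Signal seen only after the longer treatment shows that the absence was an artefact. Examine nuclear spreads too, since extra fixation does not rescue every target. If either preparation reveals the mark, score it as present.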